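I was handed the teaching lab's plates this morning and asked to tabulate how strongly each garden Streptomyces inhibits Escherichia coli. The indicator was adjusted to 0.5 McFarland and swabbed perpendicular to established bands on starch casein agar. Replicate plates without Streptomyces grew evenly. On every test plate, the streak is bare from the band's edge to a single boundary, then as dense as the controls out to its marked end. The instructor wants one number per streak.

The usual number is the width of the clear gap, so I should consider whether it would leave anything out. It misleads when an indicator grows near the producer and then thins or disappears farther along. In that case, the ruler stops at the first growth, and an active isolate can even receive a zero. I would have to map all the affected stretches and total complete and partial inhibition separately.

These plates have one bare stretch that starts at the band, followed by normal growth right to the end mark. All the visible inhibition therefore lies inside the gap. Its length is the end distance minus the start distance, and since the start is zero, that is simply the ordinary gap measurement. The even controls also give me no reason to blame the swabbing for the bare agar. I will measure as usual.

1. I will record the isolate, plate, medium and incubation conditions for each streak.
2. I will put the ruler's zero at the edge of the Streptomyces band and align it with the middle of the indicator streak.
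3. I will read the distance to the start of growth in millimeters, using the same lighting throughout.
4. I will enter that value for each streak, keeping any replicates visible so that the instructor can judge their spread.
5. I will photograph the plates with their controls and add a sentence saying that growth beyond each gap was normal.

The column will be headed "Clear gap in mm." It describes inhibition under these conditions, since the width also depends on how much compound is made and how well it diffuses. Nothing here calls for extra scoring categories or new plates, so I can send the table today.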